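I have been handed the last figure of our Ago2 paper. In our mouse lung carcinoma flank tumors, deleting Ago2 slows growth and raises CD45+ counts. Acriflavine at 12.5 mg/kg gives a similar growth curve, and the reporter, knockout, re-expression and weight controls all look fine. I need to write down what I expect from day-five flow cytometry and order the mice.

I should expect about half as many leukocytes, even though deletion roughly triples them. Acriflavine also inhibits topoisomerases and reaches dividing immune cells, which our controls never examined. It can shrink the growth curve without T and B cells, while the knockout needs them.

I'll count CD45+ cells per milligram and order both normal and Rag2-deficient mice, comparing drug with vehicle and knockout with wild type in each. I'll claim equivalence only if infiltration and immune dependence both match. Findings vary between labs, so my prediction needs this check.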